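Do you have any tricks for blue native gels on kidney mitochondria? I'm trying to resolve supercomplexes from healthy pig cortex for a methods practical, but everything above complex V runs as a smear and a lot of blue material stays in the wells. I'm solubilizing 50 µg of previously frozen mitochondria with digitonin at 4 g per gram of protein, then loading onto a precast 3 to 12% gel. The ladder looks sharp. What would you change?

My best bet is incomplete solubilization, with membrane fragments carried into the wells. The sharp ladder suggests the gel and buffers are fine. Titrate digitonin at 4, 6 and 8 g/g, keeping 50 µg of protein in 20 µL. Use a high purity 5% stock, heated to 95°C until clear and then cooled. Incubate for 20 minutes on ice, spin at 20,000 g for 30 minutes at 4°C, and leave a few microliters behind over the pellet. Only then add Coomassie G-250, at a quarter of the detergent mass, and load 20 to 30 µg.

Next I'd suspect salt from the isolation buffer, since potassium and divalent cations encourage aggregation with the dye. Pellet the thawed mitochondria, remove all the liquid, and resuspend in commercial native sample buffer or 50 mM NaCl, 50 mM imidazole, 2 mM aminohexanoic acid and 1 mM EDTA at pH 7, with 10% glycerol. If the extract is stringy, DNA is contributing, so treat the mitochondria with Benzonase and magnesium, then wash before solubilizing.

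The third possibility is damaged starting material. One freeze is usually fine, but repeated thawing or a long warm delay at the abattoir can spoil a preparation. The fix is a promptly chilled kidney, protease inhibitors and single use pellets stored at minus 80°C.

One gel should separate these. Run the titration on washed mitochondria beside your original preparation and a lane with dodecyl maltoside at 2 g/g. Improvement with more digitonin points to detergent, while improvement already at 4 g/g points to salt or debris. If even dodecyl maltoside fails to give crisp individual complexes, make fresh mitochondria. Run cold, starting at 100 V, and switch from dark to light blue cathode buffer a third of the way down.

For the practical, pig heart is a forgiving fallback, and an in-gel complex I stain with 0.1 mg/mL NADH and 2.5 mg/mL nitroblue tetrazolium makes faint supercomplexes easy to see.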